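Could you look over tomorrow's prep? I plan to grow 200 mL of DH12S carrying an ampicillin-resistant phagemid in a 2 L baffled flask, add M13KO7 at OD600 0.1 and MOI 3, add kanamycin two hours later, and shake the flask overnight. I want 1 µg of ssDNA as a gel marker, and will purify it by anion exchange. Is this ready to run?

Many would worry about keeping both phagemid and helper under selection, but yours uses ampicillin, leaving kanamycin free for the helper.

What catches my eye is that most of your cells will be born after the treatment that starts production. Descendants may contribute little, possibly because output fades with division. With this host and helper, ssDNA yield can track the number of cells first infected, so infecting at 0.1 may give several-fold less than at 0.6.

That only matters if the shortfall takes you below what you need. A good flask can give over 300 µg, and even a tenth of that would cover your request thirty times. Labs differ on whether the penalty appears, but your answer is the same either way. Go ahead as written, check for the phagemid band on the usual gel of digested particles, and purify.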